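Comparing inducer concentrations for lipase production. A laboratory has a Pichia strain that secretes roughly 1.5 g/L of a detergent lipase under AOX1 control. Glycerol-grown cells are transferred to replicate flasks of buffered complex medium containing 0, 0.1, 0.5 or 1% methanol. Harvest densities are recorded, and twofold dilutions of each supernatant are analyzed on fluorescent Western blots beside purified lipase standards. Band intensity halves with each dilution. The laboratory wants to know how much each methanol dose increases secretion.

An immunoblot can compare expression only while its signal follows the amount of protein. That condition can fail when a strong AOX1 secretor is incubated on nitrocellulose over buffered complex agar. Its patches may be fully dark without methanol, probably because basal secretion accumulates for hours and saturates the enzyme-amplified stain.

Here, defined amounts of supernatant were loaded, and halving the load halves the signal. The measurement is therefore proportional, and the ordinary analysis applies, with the methanol-free flasks as the uninduced baseline.

1. Measure the integrated intensity of each lipase band and subtract the local background, treating every lane in the same way.
2. Plot intensity against mass for the purified standards on each blot, and fit a calibration line.
3. Convert sample bands that fall within the standards into masses of lipase.
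4. Calculate each supernatant's concentration as mass in the band multiplied by the total dilution factor, divided by the volume loaded. Average the dilutions to obtain one value per flask.
5. Divide that concentration by the culture's harvest density. Methanol is a carbon source as well as an inducer, so this helps to distinguish more cells from more product per cell.
6. Calculate the mean and spread across replicate flasks at each dose. Dilutions from a single flask are not independent replicates.
7. Divide each density-corrected mean by the methanol-free mean to obtain fold induction. If the uninduced sample is below the quantification limit, use that limit and report the ratio as a lower bound.
8. Plot both concentration and density-corrected output against methanol, and choose the lowest dose that gives the required yield.

The resulting curve can be taken at face value. A stronger band at the same dilution means more lipase, and two doses that give matching values have produced similar amounts within the precision of the assay.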